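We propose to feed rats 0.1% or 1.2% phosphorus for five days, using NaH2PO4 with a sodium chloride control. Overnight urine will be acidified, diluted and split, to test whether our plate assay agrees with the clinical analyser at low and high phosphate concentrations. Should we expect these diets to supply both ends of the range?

Yes, expect very little urinary phosphate on the low diet and plenty on the high one, once you allow for what else the supplement contains. An additive's side effects can be mistaken for its specific action, and dihydrogen salts add acid that sodium chloride doesn't match. Such diets can raise intestinal uptake where pH-matched blends don't, though findings are mixed and anyone attributing that rise to phosphate should check.

That error requires a claim about what caused the animals' response, and you make none. Acid may well alter excretion, but both instruments will read the same sample whatever produced it. Keep the diets as written, and compare the paired readings across the range.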